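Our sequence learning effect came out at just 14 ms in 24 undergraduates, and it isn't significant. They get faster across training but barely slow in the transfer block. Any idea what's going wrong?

My first suspect is a transfer block that is too similar to training. The speeding up could be just general practice, so it doesn't show that they learned the sequence. I'd check these in order:

1. The sequences overlap, or the switch didn't happen properly. Compare the logged targets, counting shared pairs and triplets. If slowing appears only at unfamiliar transitions, overlap is diluting it. Use a matched pair of second-order conditional sequences with no shared triplets.

2. Training is too short. For a twelve-item sequence, aim for 50 to 80 repetitions, with about 250 ms between response and next target. If your sequence is probabilistic, 14 ms is plausible and you may just need more data.

3. The scoring hides it. Use medians of correct trials and compare transfer with the average of the trained blocks on either side, since continuing practice offsets the slowing. Check whether errors rose instead. If transfer uses a repeating sequence, people can start adapting within two or three repetitions and take about as long to readjust afterwards, both of which shrink the score. Omit the return block's first three repetitions, and plot by repetition to see whether this matters in your data. Compare the first two transfer repetitions with the end of training, reporting that as exploratory alongside the block score.

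4. The estimate is noisy. If the confidence interval reaches 35 or 40 ms, you haven't excluded a respectable effect. With 24 people, you have 80% power only for about 0.6 standard deviations.

If nothing turns up, run eight to ten people on a published deterministic protocol, unchanged, before collecting another full sample. You should see several tens of milliseconds.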